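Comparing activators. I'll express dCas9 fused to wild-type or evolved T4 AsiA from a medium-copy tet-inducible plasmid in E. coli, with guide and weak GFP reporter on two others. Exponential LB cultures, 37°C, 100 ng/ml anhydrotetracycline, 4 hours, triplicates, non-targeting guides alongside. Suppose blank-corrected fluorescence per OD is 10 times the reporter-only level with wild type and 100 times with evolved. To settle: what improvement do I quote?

The two readings share a denominator, so their ratio is 100 divided by 10. The question is whether anything besides activation contributes unequally to them.

AsiA has a second activity that matters here: it binds σ70, and free AsiA can strongly inhibit growth. If the fusions slowed growth to different degrees, stable GFP would be diluted at different rates, and changes in cell shape could also alter OD. However, creating a tenfold gap this way would require a gross physiological difference. Even a doubled generation time would give only roughly twofold more accumulation at constant synthesis, and σ70 sequestration would tend to reduce synthesis too. Such an effect would also occur with non-targeting guides, so those cultures and the OD readings already provide the check.

The inducer and medium are less troubling. Anhydrotetracycline at 100 ng/ml is a routine dose with little antibacterial effect, and both strains receive the same exposure. Four hours allows ample expression and GFP maturation in aerated cultures. LB fluorescence is largely removed by the blank, but cellular autofluorescence remains and could be a substantial part of the weak reporter-only signal. That would make each activation over baseline an underestimate, yet it barely affects the comparison between activators. Even if the entire baseline were autofluorescence, the ratio would only move to 99 divided by 9, or 11.

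The figure to quote is about a tenfold improvement in reporter output over the wild-type fusion, with activation rising from 10-fold to 100-fold relative to reporter alone. State that this applies to this guide and promoter after four hours at 100 ng/ml inducer, and show the non-targeting values alongside. It describes the evolved construct's overall performance, including any gain in expression or stability.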